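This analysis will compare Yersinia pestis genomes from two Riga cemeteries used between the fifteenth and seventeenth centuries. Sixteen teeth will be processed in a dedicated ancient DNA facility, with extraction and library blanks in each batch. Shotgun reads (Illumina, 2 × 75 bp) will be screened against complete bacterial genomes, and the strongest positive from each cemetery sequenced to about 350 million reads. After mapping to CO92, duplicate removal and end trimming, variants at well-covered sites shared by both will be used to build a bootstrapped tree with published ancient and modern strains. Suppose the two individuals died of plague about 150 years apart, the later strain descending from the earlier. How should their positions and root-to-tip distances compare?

Because end trimming removes the terminal cytosine deamination that marks DNA as old, we will inspect damage and fragment lengths beforehand to confirm that the reads are not modern. Such contamination is a remote prospect here. Y. pestis is not part of the flora of excavators or laboratory staff, nor an ordinary inhabitant of Latvian soil, and a reagent or laboratory source should appear in the blanks and across the batch. To redirect the tree, it would have to supply most of the reads at well-covered sites throughout the genome. It would also yield a recognisable modern strain, whereas these burials should yield second-pandemic genotypes.

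We will therefore read the tree at face value. Both genomes should fall on the same lineage among the European second-pandemic strains that follow the Black Death. The earlier genome should lie at, or very near, the node from which the later one's line continues, with a terminal branch close to zero. It will still be drawn as a tip, because the method does not place samples at internal nodes. The later genome should carry the earlier one's derived variants plus additional ones of its own.

The later strain should thus have the greater root-to-tip distance. As a rough estimate, 150 years would add several to a few tens of substitutions, depending on the number of callable sites and the uneven rate at which Y. pestis accumulates changes.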